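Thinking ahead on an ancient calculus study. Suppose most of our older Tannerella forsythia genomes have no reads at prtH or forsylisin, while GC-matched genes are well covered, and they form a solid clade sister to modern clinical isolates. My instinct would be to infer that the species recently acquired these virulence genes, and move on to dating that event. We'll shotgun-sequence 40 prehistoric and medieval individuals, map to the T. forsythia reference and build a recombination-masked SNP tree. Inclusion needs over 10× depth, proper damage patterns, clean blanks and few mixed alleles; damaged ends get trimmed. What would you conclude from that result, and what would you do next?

Good coverage of GC-matched genes makes base composition or low depth an unlikely explanation for the missing reads. Damage patterns and clean blanks support authenticity, and trimming limits false substitutions, though it could hardly erase two whole loci. These measures establish that the DNA is old and adequately sampled, without establishing which species it came from.

Mapping does more than locate reads. It also assigns to T. forsythia anything similar enough to align, and calculus can contain related Tannerella species. A relative lacking these virulence genes could cover much of the conserved genome at over 10× while leaving both loci empty. The mixed-allele filter would reject many mixtures, but a sample dominated by that relative would pass. Mapping also discards the most divergent reads, making the organism look closer to the reference than it is and potentially hiding divergent copies of the genes.

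The tree does not resolve this. Genomes from a related species would form exactly such a solid clade, sister to the modern isolates, and recombination masking would not change their identity. Even within one species, a sister clade is not the ancestor of the modern group. Absence in one branch and presence in the other fits loss as well as gain, and any older sample carrying the genes would already set a minimum age for them.

The result would therefore support only that an ancient Tannerella lineage lacks recognisable reference copies of these genes. The next step is to assemble the best-covered samples de novo and compare them with T. forsythia and its relatives, using genome-wide nucleotide identity, a rooted tree and protein-level searches for both genes. Identity clearly below about 95% would indicate a separate species, making this a question of changing species prevalence, while borderline values would leave the assignment open. Finding divergent copies would remove the absence claim. Dating should proceed only if the genomes are conspecific, the loci are truly empty, and the rooted distribution favours gain over loss.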